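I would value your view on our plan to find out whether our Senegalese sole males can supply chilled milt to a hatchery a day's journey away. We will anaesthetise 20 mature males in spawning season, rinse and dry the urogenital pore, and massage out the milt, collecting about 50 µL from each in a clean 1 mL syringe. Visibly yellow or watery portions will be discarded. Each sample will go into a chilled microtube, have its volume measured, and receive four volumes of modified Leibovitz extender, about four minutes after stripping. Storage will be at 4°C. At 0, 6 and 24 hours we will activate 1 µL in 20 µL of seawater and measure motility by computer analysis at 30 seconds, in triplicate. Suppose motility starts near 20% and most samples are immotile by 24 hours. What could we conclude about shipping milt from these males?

A starting motility of 20% means that much of the problem is present before storage begins. Your males are mature and in season, and triplicate computer analysis makes a scoring accident unlikely. One part sample in twenty of seawater should activate the sperm adequately, and reading consistently at 30 seconds cannot readily explain a decline across the day. Chilling in a Leibovitz extender is also a reasonable way to hold marine fish sperm.

What happens to the milt before it meets that extender? In sole, urine and milt leave through the same small region, and massage presses on the bladder as well as the testes. Drying the pore removes seawater but cannot stop urine emerging with the sample. Discarding yellow or watery portions catches only gross contamination, because fish urine can be nearly colourless. With just 50 µL of milt, an unnoticed 10 µL is a substantial addition.

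Urine changes the pH and ionic conditions that keep sperm quiescent, and can damage them or trigger swimming prematurely. These sperm have only a minute or two of vigorous movement available, so four minutes undiluted is long enough to matter. Extender added afterwards cannot be relied on to reverse the harm. You would see low initial motility and poor survival across most males, and even your zero-hour reading would come after the injury. Captive sole can produce poor milt anyway, but your design cannot separate that from damage during collection.

You could conclude that milt collected this way does not keep for a day, but not that these males cannot supply the hatchery. I would collect straight into a syringe preloaded with chilled extender, finding the milt volume by weight and topping up to your ratio. Take a portion from each male by the current method too, alternating the order, and compare them at 24 hours. I think immediate dilution is likely to help, though I cannot promise enough motility for shipping, so let that comparison decide.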